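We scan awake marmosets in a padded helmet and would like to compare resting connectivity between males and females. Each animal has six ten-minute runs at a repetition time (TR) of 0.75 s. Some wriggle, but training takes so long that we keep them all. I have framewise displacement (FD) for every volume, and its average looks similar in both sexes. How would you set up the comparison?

First establish whether the sexes move in the same way. Continuous trembling and occasional lurches can yield identical averages while affecting connectivity differently, so mean FD alone may leave a confound in place.

1. For every run, compute FD's mean, median, standard deviation, skewness and log maximum. Fit a gamma distribution and retain its shape and log scale.
2. Apply a maximal overlap wavelet transform. Level j covers 1/(2^(j+1)·TR) to 1/(2^j·TR) Hz. At your TR, calculate the fraction of variance in levels 4–6, roughly 0.01–0.08 Hz. Also calculate the log ratio of variance in levels 1–3 to that in level 7, which contrasts frequencies above 0.08 Hz with 0.005–0.01 Hz.
3. Measure persistence with three Hurst estimates, from second differences, their wavelet equivalent, and the slope of log wavelet variance across levels. MATLAB's wfbmesti supplies them all.
4. Average these twelve features over each animal's runs, since single-run spectral and Hurst values are noisy. Standardize across animals and run principal component analysis. Check that two random halves of the colony give similar loadings.
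5. Compare the sexes on every feature and component. Even a component with little variance may separate them.
6. Regress the first five components out of connectivity. Use partial least squares to predict the residuals from the features, permuting animals to assess significance. Add components until prediction is no better than chance.
7. Estimate the sex effect with those components as covariates, and present it beside the estimate using mean FD alone.

Give step 6 the most attention. Five is a tentative number from young adult humans and may not suit marmosets or your denoising. With few animals, the test can also miss remaining effects.

A surviving difference is robust to the motion you measured, although breathing and global signal could still explain it. A shrinking one is ambiguous, because adjustment can remove real sex-related variance too.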